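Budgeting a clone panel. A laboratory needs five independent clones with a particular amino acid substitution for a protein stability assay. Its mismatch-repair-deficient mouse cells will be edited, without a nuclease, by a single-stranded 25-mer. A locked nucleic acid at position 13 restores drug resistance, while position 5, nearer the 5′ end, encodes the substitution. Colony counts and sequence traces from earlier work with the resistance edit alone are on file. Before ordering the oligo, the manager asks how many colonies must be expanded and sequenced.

The budget depends on p, the fraction of resistant colonies that also carry the substitution. Single-edit records cannot supply it, and assuming that every survivor qualifies will leave the panel short. An endonuclease apparently detaches the annealed oligo's 5′ arm, so on an ordinary backbone p is only about 0.1.

Settle the chemistry first. For an outer change at position k, make the three linkages from k to k+3 phosphorothioate, here 5–6, 6–7 and 7–8. This can bring p to about 0.9. A block set further inward leaves cleavable bonds next to the change and gives about half that, while a terminal block gives no improvement.

Then choose the smallest n for which X, distributed as Binomial(n, p), satisfies P(X ≥ 5) ≥ 0.95. The answer is 7 colonies at p = 0.9, 18 at 0.45 and about 90 at 0.1. With adjacent protection, budget for ten, which suffices down to p = 0.7, and freeze spares. Because these rates derive from one reporter locus, estimate p in a pilot before committing funds.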